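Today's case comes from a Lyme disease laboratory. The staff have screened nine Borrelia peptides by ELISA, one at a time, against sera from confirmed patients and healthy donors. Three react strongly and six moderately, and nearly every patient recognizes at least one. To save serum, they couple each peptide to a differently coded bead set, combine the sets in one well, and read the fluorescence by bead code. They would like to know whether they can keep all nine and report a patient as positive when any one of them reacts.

They can, and I want you to see why.

When does combining peptides get you into trouble? It happens when they share a surface. Coat a well with nine in equal amounts, and only about one neighbor in nine matches any given peptide. The signal typically drops below what the serum's best peptide gives alone, even with antigen to spare, probably because antibodies hold on by one arm and wash away. Strong peptides can afford that, while moderate ones may lose many positives. Laboratories differ on how much small mixtures suffer, so you would check any such coating, with its own cutoff, against separate wells on the same sera.

Now look at where these peptides sit. Each was coupled to its own bead set. An antibody that lands on a bead finds the same peptide all around it, however many other beads are floating nearby. The penalty should not apply, and we can treat this as an ordinary multiplex assay.

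First, include a bead set with no peptide, and subtract its median fluorescence from each peptide's reading for that serum.

Second, run known negative sera and set a cutoff for each bead set. The ELISA cutoffs belong to a different readout.

Third, call a serum positive if any peptide exceeds its cutoff. Nine tests give nine chances of a false positive, so apply that rule to the negatives and raise the cutoffs until the whole panel meets your specificity target.

Fourth, count the patients detected. Keep each moderate peptide that contributes cases at that specificity, since it takes no surface away from the strong ones.

Finally, fix the cutoffs and confirm sensitivity and specificity on independent sera alongside the ELISAs, as you would after any change of platform. The laboratory's plan can go ahead as proposed.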